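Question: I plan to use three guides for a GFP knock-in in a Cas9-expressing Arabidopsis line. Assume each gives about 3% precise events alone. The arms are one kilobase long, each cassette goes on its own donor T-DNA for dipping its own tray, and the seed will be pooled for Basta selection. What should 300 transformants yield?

Best answer: Three guides sounds like intensifying a step that already works, and an overdriven step can yield less. At efficient loci, stacked cassettes can reduce precise knock-ins while junction PCR still looks healthy. Reports vary, so anyone stacking them should check against a single cassette.

That effect requires the cassettes to share a cell, though. Yours go into separate trays, and pooling seed doesn't combine them. You are running three ordinary single-guide experiments, so expect about nine precise events, give or take sampling scatter. Go ahead with one cassette per construct, and confirm full-length alleles as usual with primers outside both arms.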